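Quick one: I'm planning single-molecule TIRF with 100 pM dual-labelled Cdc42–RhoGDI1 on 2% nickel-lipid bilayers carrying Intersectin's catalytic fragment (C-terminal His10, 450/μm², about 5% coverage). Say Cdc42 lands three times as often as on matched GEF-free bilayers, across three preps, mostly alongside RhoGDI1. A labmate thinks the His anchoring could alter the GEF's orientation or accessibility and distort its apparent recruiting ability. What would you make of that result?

Let's follow one complex from the tube. We dilute it to 100 pM, and it waits before reaching the bilayer. If Cdc42 lets go of RhoGDI1 during that time, finding another partner is slow, and its exposed lipid tail can enter a membrane or stick to a wall. We could then be counting free Cdc42 while believing we were watching complexes. But that explanation needs the extra arrivals to lack RhoGDI1, and most of ours carry both labels. At this concentration, independent molecules will rarely land at the same spot in the same frame. Some dissociation may occur, but the events we care about are intact pairs.

Next our complex meets the surface. At 450 GEFs per square micrometre, they are roughly 50 nm apart, with 95% of the membrane uncovered, so there is little crowding. Each is held by one end on mobile lipids and should have some freedom to swivel. Your labmate is right that this could leave some binding faces poorly accessible. However, that would ordinarily reduce capture, so it would hardly manufacture a threefold increase. Tethering can affect the size of the effect, but we are asking what a membrane-held GEF does, and it has to be held somehow.

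Could our complex simply stick to nickel lipid? It meets the same lipid on the matched bilayer, where, if anything, more sites are free. That background cannot readily explain the extra landings with GEF.

So we should take the result as good evidence that the anchored Intersectin fragment promotes recruitment of Cdc42 while it is still bound to RhoGDI1, about threefold at this density and in this geometry. We needn't redesign the anchor to say that. Landing alone does not establish nucleotide exchange or GDI release, and the factor need not be the same for full-length Intersectin in a cell.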